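## The Atlantic lure underperforms in New Brunswick

In infested New Brunswick spruce stands, funnel traps baited with MCOL, seudenol and spruce terpenes catch several times as many spruce beetles (*Dendroctonus rufipennis*) as the commercial Atlantic lure of frontalin, seudenol and terpenes. Catches of both sexes rise. Using the Atlantic lure therefore costs you roughly three-quarters or more of the beetles you could collect. The Rocky Mountain lure, which pairs frontalin with MCOL, also catches far fewer.

A possible explanation is that the better blend contains the main compounds that eastern beetles produce. Alternatively, MCOL and seudenol together may attract more strongly in any region, through synergy or a larger combined dose. Whether omitting frontalin contributes to the gain is not established.

## Bait with MCOL and seudenol

1. Fit each funnel trap with racemic MCOL and racemic seudenol, each releasing 2 to 4 mg per day at 25°C.
2. Add spruce terpenes releasing 120 to 130 mg per day at 25°C, and leave out frontalin.
3. If you need females, expect them to make up only about a quarter of the spruce beetle catch.
4. Identify specimens before using them. Eastern larch beetle (*D. simplex*) can make up about a quarter of the *Dendroctonus* catch, and neither this blend nor the Atlantic lure consistently catches fewer.

Expect under a fifth as many of the predator *Thanasimus dubius* as with the Atlantic lure.

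## Compare lures elsewhere

The advantage holds in both red and white spruce stands, but is not established for other regions, sparse populations or trap trees. In western Canada, adding MCOL or seudenol to frontalin does not improve tree baits.

During local flight, compare three lures with identical terpenes: your commercial lure, MCOL plus seudenol, and that pair plus frontalin (1.5 mg per day at 20°C). Use about ten randomized blocks, with traps at least 15 m apart. Count spruce beetles and predators. Keep the commercial lure unless a candidate beats it consistently across blocks. If one does, use it. If both do, include frontalin only if extra beetles justify any extra predator bycatch. This shows which trap lure works locally, but not why.

## Choose your lure

Keep a frontalin lure if you also want to sample *T. dubius*. If you compare counts with past surveys or thresholds based on the Atlantic lure, keep that lure until you have calibrated the two side by side, because switching alone could look like a severalfold population rise.

Otherwise, for funnel traps in infested New Brunswick stands, switch to MCOL, seudenol and spruce terpenes. Elsewhere, run the comparison before switching.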